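How can a strong stimulus appear to do almost nothing? Take neuron-like PC12 cells engineered to carry the D1 dopamine receptor. They put out projections before you add any stimulant, probably because they secrete dopamine themselves. Your drug is then judged against cells that are already responding.

Or take legumes, routinely grown with a trace of nitrate. That trace already lowers the transcripts for leghemoglobin, the oxygen carrier in root nodules, so the repression you measure on adding more is too small. Both experiments start partway through the response.

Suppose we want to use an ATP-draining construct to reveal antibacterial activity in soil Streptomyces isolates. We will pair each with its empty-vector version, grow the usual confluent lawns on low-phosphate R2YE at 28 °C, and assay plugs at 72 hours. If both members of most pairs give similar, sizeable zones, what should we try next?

Ask what could have given these controls a head start. For the cells it was probably dopamine, and for the plants, nitrate. Here it is probably hunger, since packed mycelium uses up its food and runs short of energy, just as the construct intends. We could write off isolates that respond perfectly well.

Plating density can itself switch antibiotics on and obscure the drain, although laboratories differ on this, so we test it. Replate at about 10³ spores on 20 mL of agar, with 10⁴ and 10⁵ beside it. If crowding is responsible, control zones should shrink on the sparse plates. Don't quiet the control with phosphate, because 5 mM can repress both strains. And run extracts by LC-MS before rejecting an isolate, since similar zones can conceal different chemistry.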